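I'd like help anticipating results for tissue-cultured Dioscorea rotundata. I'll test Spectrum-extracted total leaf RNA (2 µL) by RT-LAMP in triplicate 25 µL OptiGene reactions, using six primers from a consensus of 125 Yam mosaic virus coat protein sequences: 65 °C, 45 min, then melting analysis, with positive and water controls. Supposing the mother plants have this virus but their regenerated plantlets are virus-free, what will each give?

RT-LAMP works best on clean RNA carrying plenty of a well-matched target, so I first ask whether yam leaves supply that. They are rich in mucilage and phenolics, which can inhibit the enzymes. However, Spectrum columns are designed for difficult plant tissue, and the extract makes up only 8% of the reaction. Inhibition would have to be nearly complete to hide an established infection for 45 minutes, so I'd expect a delay at most. A consensus of 125 sequences also makes a missed isolate unlikely.

Could host RNA or Yam mild mosaic virus amplify instead? Six primers recognise eight regions, and at least the core six must match reasonably well in the right order and spacing. That related potyvirus is substantially divergent in its coat protein sequence, and a chance host match is less likely still. Yam's familiar integrated viral sequences are chiefly badnaviral, so they shouldn't affect this assay.

I expect the mother plants to amplify in all three wells, roughly within 10 to 25 minutes, with a single melting peak close to the positive control's. The virus-free plantlets should stay flat for the full 45 minutes and show no specific peak, like the water control.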